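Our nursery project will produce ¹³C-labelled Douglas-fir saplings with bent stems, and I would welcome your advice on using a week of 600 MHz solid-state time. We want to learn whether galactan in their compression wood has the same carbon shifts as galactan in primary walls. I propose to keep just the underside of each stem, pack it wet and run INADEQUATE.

Keep both sides of each stem, and budget for cross-polarisation proton-driven spin diffusion (CP-PDSD) with the opposite wood subtracted. INADEQUATE leaves most galactan carbons unassigned in severe compression wood of radiata pine plantlets, whereas this approach recovers them all. That makes it the best bet for Douglas-fir, but the change of species deserves a quick check.

On the first morning, run 1D CP and 2 s direct polarisation (DP) spectra on the two tissues of a single stem. They cannot identify galactan by themselves, but if the underside has additional sharp DP lines around 78.5 and 74.5 ppm, try DP INADEQUATE first.

Failing that, collect identical 30 ms CP-PDSD spectra of the pair. Pull out slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. Scale the opposite wood to match cellulose C4 at 89 ppm, subtract it, and repeat with larger and smaller factors. Trust only a whole galactose pattern that survives those changes. Take its shifts into your primary-wall comparison, and leave amounts to sugar analysis.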